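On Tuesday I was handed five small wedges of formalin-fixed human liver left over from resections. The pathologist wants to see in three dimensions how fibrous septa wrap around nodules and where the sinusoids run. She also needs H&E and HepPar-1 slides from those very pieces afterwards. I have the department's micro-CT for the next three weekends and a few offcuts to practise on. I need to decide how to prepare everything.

Most people would run a quick scan of a wax block, but liver may barely stand out from paraffin. I'll give wax a proper pilot, with a narrow unstained core, a weekend scan, drift correction and phase retrieval. Success varies between labs, so I'll check against that core's sections.

If sinusoids stay invisible, I'll freeze-dry fixed, unstained pieces and let air supply the contrast. Rehydrating and embedding after scanning should preserve both her stains, which I'll confirm on controls. The architecture should largely hold, though only about 30% of the volume (two-thirds of the length) may remain.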